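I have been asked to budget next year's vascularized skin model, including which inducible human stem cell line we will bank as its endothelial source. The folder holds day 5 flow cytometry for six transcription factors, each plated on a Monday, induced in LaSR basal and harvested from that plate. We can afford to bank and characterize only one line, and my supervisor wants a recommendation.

I cannot commit money to this ranking yet, because handling and medium may have buried our best candidate. Sparse replating alone can lift SOX17 from a few percent VE-cadherin-positive to nearly half, and plain DMEM/F12 can roughly triple ETV2 conversion. Neither benefit necessarily transfers between factors or lines.

I will first run all six in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and replated on day 2 (Accutase, 18,000 cells/cm², laminin-511 fragment, 5 µM Y-27632, continued doxycycline). Then I will choose by purity and converted cells per starting cell.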